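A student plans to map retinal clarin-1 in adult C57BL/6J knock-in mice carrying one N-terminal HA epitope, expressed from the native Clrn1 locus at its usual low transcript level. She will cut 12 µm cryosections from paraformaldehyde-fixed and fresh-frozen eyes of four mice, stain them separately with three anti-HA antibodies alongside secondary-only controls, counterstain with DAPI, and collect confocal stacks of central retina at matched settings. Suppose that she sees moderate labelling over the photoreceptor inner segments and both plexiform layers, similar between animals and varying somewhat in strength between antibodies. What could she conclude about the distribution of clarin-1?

Let's put the expected signal on one side of the board and the background on the other. We have one HA epitope per molecule of a small membrane protein, made from a scarce transcript, with no special amplification. The true signal should be faint, possibly undetectable. Against that, we have inner segments packed with mitochondria and plexiform layers packed with synaptic membranes, all common sites of nonspecific staining. Even modest off-target binding could exceed our signal, and moderate labelling in exactly these layers is what we would expect from it.

Do our controls separate the two? Secondary-only sections reveal autofluorescence and secondary binding, including binding to mouse IgG, but say nothing about what the primaries bind. Four mice will agree because they share the same background. Three antibodies and two preparations help somewhat, but antibodies against the same short peptide can share cross-reactivities and stick to the same dense layers. What we lack is a retina without the tag.

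So she cannot yet conclude anything about clarin-1 distribution, and the likeliest reading is that the pattern is mostly background that would also appear in untagged mice. We need wild-type C57BL/6J sections on the same slides, with each antibody and identical settings, counting only labelling unique to the knock-in. If they look alike, clarin-1 is below this method's detection limit, which does not mean it is absent. She could then confirm the protein by HA immunoprecipitation and blotting against wild type, and identify the expressing cells by in situ hybridization.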